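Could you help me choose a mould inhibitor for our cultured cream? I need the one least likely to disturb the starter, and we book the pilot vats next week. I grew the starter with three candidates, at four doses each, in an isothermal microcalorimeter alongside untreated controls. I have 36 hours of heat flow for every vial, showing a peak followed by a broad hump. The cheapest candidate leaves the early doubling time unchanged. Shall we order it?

Hold the order, because early doubling can conceal a disturbed later phase or offsetting changes in maximal rate and nutrient affinity.

Plot heat flow P against cumulative heat H. Fit the peak and hump as consecutive segments, without resetting H, using P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is maximal rate, H0 is heat at nutrient exhaustion, and larger Hf means lower apparent affinity.

Compare each segment's r0 and Hf with the control's. Pilot the candidate that, at its working dose, changes them least across both phases.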